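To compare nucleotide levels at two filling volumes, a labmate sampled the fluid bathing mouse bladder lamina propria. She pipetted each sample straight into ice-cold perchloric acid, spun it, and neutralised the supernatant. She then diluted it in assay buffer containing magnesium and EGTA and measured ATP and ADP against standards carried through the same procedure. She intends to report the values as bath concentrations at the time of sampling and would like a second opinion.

Her interpretation is sound. Magnesium with EGTA is a concern when the nucleotidases released from this tissue are still active. Under those conditions, ATP can disappear faster while ADP breakdown stalls, so a waiting sample gains ADP. Anyone working with such a live mixture needs to test the two substrates separately. That behaviour has not been seen uniformly across laboratories and should be checked in each active preparation.

Here, the samples entered perchloric acid before they met the assay buffer. The acid denatured the enzymes, and the spin removed precipitated protein. No working tissue nucleotidases remained for the change in ions to affect, so a series of calcium and magnesium conditions would add nothing to this comparison.

She should subtract blanks, read ATP and ADP from their standard curves, account for dilution, and compare the filling volumes across animals. Her processed standards already allow for handling losses and for the buffer's effect on detection. The values can be reported as the concentrations present when she sampled the bath.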